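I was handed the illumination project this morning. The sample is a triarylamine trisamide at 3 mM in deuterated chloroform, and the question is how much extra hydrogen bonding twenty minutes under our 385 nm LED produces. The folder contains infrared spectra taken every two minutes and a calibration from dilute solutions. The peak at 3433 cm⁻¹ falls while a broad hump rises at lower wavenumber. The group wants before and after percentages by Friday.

My first thought is to count every missing free N–H as bonded, but that assumes nothing else removes the band. Here the lamp makes radical cations, which appear to form mixed-valence aggregates with neutral molecules. A few percent of radicals can therefore disturb several times their number, enough to mimic tens of points of bonding. I cannot fix that by subtracting the radical fraction.

I will repeat the run, taking a spectrum immediately before switching on. A wrapped portion will share the sample's age and temperature history, because a 3 mM solution may assemble just by standing.

For each spectrum I need α = 1 − A/(cℓε). A is the integrated free N–H band, c counts all the molecules, ℓ is the cell path, and ε is the integrated absorptivity per mole of fully dissociated neutral compound.

Then I must locate that hump. Ordinary stacks absorb around 3290 and 1655 cm⁻¹, whereas oxidised species give a very broad feature around 3200 and a sharp one around 1566 cm⁻¹. Both drain the free bands at 3433 and 1683 cm⁻¹, so a red shift alone settles nothing.

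The assignments have limited support, mostly from matching kinetics. I will check them by normalising and overlaying the 1566 cm⁻¹ signal, the 820 nm absorption and EPR radical counts calibrated with TEMPO. If N–H loss keeps pace, oxidation may account for it. Even localised radicals would not reassure me.

Friday's slide will say that bonding started at about X% and ended at no more than Y%, a gain of at most Y − X points, with R% radicals. It will add that no increase is yet established.

To say more, I need both stack bands to grow beyond the wrapped control, plus supporting scattering collected before the radicals decay. Unchanged scattering would still leave room for small aggregates.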